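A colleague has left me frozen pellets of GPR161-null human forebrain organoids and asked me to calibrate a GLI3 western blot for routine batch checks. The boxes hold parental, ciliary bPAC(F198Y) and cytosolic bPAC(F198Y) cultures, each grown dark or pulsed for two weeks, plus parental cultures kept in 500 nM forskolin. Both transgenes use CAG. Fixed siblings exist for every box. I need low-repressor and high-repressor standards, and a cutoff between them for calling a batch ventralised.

A quick calibration with lit cytosolic pellets as the low standard and lit ciliary pellets as the high one could put my cutoff between two dorsalised samples. I might then reject normal batches, or blame the antibody for poor separation.

That pairing assumes cAMP only counts inside cilia. In these organoids, though, a strongly driven cytosolic cyclase lit for weeks also suppresses ventral fate. I should expect its GLI3 repressor to recover as well, although I need to measure that.

So I will sort the boxes by cAMP exposure. Untreated parental pellets are my low standard, and forskolin pellets are my high standard, since prolonged forskolin restores the repressor. Both lit bPAC lines go in as probably rescued test samples. Dark bPAC pellets could have slight leak, so they will not define either end.

I will normalise the repressor band to total protein and place a provisional cutoff between the standards. There is little evidence on how complete either rescue is, so I will check my calls against NKX2.1 and NKX2.2 staining in the siblings.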